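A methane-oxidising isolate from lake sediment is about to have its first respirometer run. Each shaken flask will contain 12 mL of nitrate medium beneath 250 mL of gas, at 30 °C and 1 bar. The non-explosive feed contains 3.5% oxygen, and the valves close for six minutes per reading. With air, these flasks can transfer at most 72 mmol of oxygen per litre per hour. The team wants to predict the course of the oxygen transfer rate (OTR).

Transfer equals kLa × (C* − C), the transfer coefficient times the gap between saturated and actual dissolved oxygen. Since C* scales with oxygen pressure, the ceiling is 72 × 3.5/21 = 12 mmol/L/h. Drawing an exponential that stops dead there would assume that C* stays constant.

Yet each reading comes from letting the cells consume headspace oxygen. Near the ceiling, one closure uses 12 × 0.012 L × 0.1 h = 0.0144 mmol. The gas law gives a stock of pV/RT = 0.035 × 0.25 / 25.2 mol, or 0.35 mmol. About 4% therefore disappears each time, on top of a decline across cycles as respiration strengthens. C* falls while demand grows.

Predict an early exponential phase, followed by several hours of gradual flattening towards a level a little under 12 mmol/L/h. Unrestricted growth ends where ln(OTR) first curves away from a line, so fit the growth rate before that point.

This balance does not fix the shoulder's width. Depletion is only a likely contributor, and the isolate's oxygen affinity may add to it. Check the unprocessed oxygen signal, and include a 24 mL flask, which should slow earlier and settle lower.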